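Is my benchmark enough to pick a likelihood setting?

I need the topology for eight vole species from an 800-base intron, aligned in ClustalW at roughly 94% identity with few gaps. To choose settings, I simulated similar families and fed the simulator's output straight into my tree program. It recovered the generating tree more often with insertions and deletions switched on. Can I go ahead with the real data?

Your benchmark skipped the aligner. The simulator knows which bases are homologous, whereas ClustalW guesses, often merging columns so that gaps become mismatches. An indel model reads those columns literally and fits false histories. Even at your similarity, its entire topological lead can turn into a slight deficit.

Repair the test this way:

1. Strip the simulated gaps and run ClustalW exactly as you did for the voles.
2. Check that identity and gap content match the intron after this step. Use realistic gap lengths, since long gaps get counted as many events.
3. Analyze both versions with indels modeled and with gaps as missing.
4. Convert success rates to 100 × (indel − missing) / max(indel, missing), and resample simulated trees for an interval.
5. Decide from the realigned version.

Don't be reassured if realignment hardly moves identity or gap content, because the damage can occur anyway. If the interval spans zero, use gaps as missing, whose expected edge is small and thinly established. Score branch lengths separately, as the indel model may remain better there.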